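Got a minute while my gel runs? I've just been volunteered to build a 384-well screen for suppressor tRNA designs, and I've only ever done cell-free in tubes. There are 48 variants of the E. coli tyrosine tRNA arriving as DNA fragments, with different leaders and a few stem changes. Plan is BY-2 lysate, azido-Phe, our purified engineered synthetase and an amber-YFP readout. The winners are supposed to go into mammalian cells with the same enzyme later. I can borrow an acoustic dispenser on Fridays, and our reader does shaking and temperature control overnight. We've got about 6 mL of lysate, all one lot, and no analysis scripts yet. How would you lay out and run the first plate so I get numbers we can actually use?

Test every variant with and without synthetase. In BY-2 lysate, this tRNA can give AzF-dependent signal without added enzyme, probably through host synthetases, so your brightest design could rely on an activity that mammalian cells may lack.

I'd put all 48 variants on one plate at 10 µL per well, each with three complete wells, two lacking only synthetase and one lacking only AzF. With controls, that's about 3.1 mL of reaction mix, leaving enough lysate for retests.

1. Pilot about 30 wells first to check evaporation and titrate the parent tRNA template with and without synthetase. Pick a half-maximal dose so improvements can show, starting with 2 µM synthetase and 2 mM AzF. If the enzyme adds little, lower the AzF or try propargyl-Tyr if your enzyme accepts it. If neither helps, check the prep.
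2. Normalise the fragments and dispense them acoustically into randomised positions. Fill the outer ring with water.
3. Scatter four wells each of parent with and without synthetase, and three each of parent without AzF, no tRNA, wild-type YFP and no reporter.
4. Add cold master mixes by multichannel, spin briefly and seal, leaving headspace because the lysate needs oxygen.
5. Run overnight at 25 °C with shaking, reading every 15 minutes at a fixed gain set in the pilot.
6. Save the dispenser picklist as your plate map. In a spreadsheet, subtract the no-reporter blank, then rank by endpoint gain (complete minus no synthetase) relative to parent, reporting all three signals alongside. Aim for replicate CVs below 15%.

Retest the best eight at three doses with both omission controls, since stem changes can also invite charging with natural amino acids. Take several stem designs into mammalian cells, because leader rankings from T7 transcription in plant lysate may not survive the move to Pol III expression.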